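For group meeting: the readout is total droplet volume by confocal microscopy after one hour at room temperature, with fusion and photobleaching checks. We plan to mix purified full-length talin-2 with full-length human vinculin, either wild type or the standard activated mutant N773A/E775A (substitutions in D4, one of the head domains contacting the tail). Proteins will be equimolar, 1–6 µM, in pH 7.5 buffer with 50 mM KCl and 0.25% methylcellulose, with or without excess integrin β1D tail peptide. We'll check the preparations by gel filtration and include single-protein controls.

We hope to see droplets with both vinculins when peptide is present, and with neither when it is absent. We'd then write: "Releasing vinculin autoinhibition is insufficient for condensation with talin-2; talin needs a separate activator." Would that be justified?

The sentence needs two things to be true: droplets must really be absent without peptide, and the mutant's autoinhibition must really be released in that condition.

The first looks reasonably covered. Gel filtration addresses gross aggregation, single-protein controls address self-condensation, and fusion and photobleaching help distinguish droplets from precipitate. Droplets with peptide would show that these preparations can condense in this buffer, although any negative applies only to 1–6 µM and one hour.

For the second, I have only the label “activated.” Vinculin's tail is held by several contacts, including a major one with D1. N773A/E775A weakens the D4 contact but leaves the D1 interface intact. Since talin binds D1 in competition with the tail's restraint, the mutant could be easier to open yet still mostly closed. Low salt may also favor the remaining electrostatic contacts. A clean gel filtration peak wouldn't establish that it is open.

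Would the hoped-for pattern distinguish these possibilities? If both vinculins remain substantially closed, both could need peptide-activated talin to pull them open, giving exactly that pattern. Fully released vinculin might still capture transiently exposed talin sites and condense without peptide. So the result could occur even if our sentence were false.

Isolated vinculin head wouldn't settle this, because deleting the tail could remove interactions needed for condensation. I need full-length protein with the D1–tail contact disrupted as well.

I wouldn't write the sentence from this design. I'll add that construct, with and without peptide, and verify its opening in our buffer by comparing its binding to an isolated talin vinculin-binding helix with that of free head. If it is open and still needs peptide, the claim is supported under these conditions. Until then, the hoped-for result would justify only: “N773A/E775A does not bypass the requirement for β1D peptide in condensation with talin-2.”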